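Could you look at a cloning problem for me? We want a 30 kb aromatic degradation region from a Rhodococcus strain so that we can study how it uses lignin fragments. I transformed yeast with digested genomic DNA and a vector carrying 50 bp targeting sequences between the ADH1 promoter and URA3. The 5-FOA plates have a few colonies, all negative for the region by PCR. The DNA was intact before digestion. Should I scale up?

Plates like these arise when capture is so rare that only background survives, probably because short hooks recombine poorly. Their slot holds only about 130 bp, so rebuild with roughly 1 kb flanks outside the cassette, in genomic orientation: left arm, promoter, unique cut site, URA3, right arm. Linearize there and select for the backbone marker on 1 mg/ml 5-FOA. Reclosure restores URA3 and kills the cell, while capture removes it. Support is slim and comes from Streptomyces, so verify your clones by PCR at both ends and the middle.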